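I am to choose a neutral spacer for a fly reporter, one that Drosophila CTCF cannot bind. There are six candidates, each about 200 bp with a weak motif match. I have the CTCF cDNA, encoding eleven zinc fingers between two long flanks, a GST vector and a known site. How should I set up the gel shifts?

I could clone just the fingers, but then I would be trusting a stripped-down reagent to prove an absence. Molecules taken out of their normal setting often underperform, having lost contacts or shape. Antibodies drive white cells to engulf malaria parasites at doses too low to work on beads bearing the coat protein, possibly because the native coat presents it better.

The fingers would be my beads. They miss some sites that whole CTCF binds, perhaps because the flanks help binding or folding, so I could pick a spacer that isn't neutral.

I will therefore make full-length GST-CTCF, which is active from E. coli, and confirm that it is intact, with a calculated mass near 120 kDa. I will titrate around 0.2 µg, and accept only a spacer that stays unshifted throughout while the known site shifts.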